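A structural biologist would naturally trust an extended shape for a two-chain helical protein if the crystal structure, computer prediction and measured mass all supported it. The chains may still fold back in solution. Crystallisation and prediction probably favour the same wrong packing, and mass cannot distinguish the shapes. Several methods give little added assurance when one error can pass them all.

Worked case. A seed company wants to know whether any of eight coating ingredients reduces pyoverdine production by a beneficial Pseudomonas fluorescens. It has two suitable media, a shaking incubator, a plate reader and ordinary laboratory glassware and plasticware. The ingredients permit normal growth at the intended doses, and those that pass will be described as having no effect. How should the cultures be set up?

Convenience invites us to run every test in one format, but any distortion from that format would then enter every result. Two media in microplates would resemble the crystal and the prediction, while normal growth, like the correct mass, would fit either answer. In a strain of P. aeruginosa, wells can hide substantial inhibition, perhaps because oxygen shortage already limits production. If P. fluorescens behaves similarly, which needs checking, an inhibitory ingredient could pass.

A plate negative should therefore be confirmed in well-aerated flasks, however many media support it. With only eight ingredients, run both formats from the outset. Fill Erlenmeyer flasks to one-tenth of their volume and shake at about 180 rpm, matching the plates for inoculum, medium, solvent and temperature. Sample at least three biological replicates at comparable growth phases. Express blank-corrected pyoverdine per unit density relative to each format's own solvent control. Where the formats disagree, report both and measure a dose response in the one that responds.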